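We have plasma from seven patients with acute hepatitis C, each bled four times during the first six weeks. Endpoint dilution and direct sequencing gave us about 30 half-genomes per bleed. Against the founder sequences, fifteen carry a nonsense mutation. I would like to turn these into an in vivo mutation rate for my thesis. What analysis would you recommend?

Pool each patient's four bleeds and count every distinct stop, defined by position and substitution, once. Stop-bearing genomes can persist, so your fifteen may include descendants of one mutation. Rescue by intact genomes in the same cell is the likely explanation, although it is inferred rather than demonstrated. At your depth, ordinary polymerase errors almost never produce matching stops independently.

Before merging anything, screen tryptophan codons for excess guanine-to-adenine changes in APOBEC3-preferred contexts. If you find editing, analyse its targets separately and merge their repeats only given evidence of shared ancestry.

For the remaining sites, total the events as N, keeping different patients and clearly separate founder origins apart. Let T be the possible stop-creating substitutions summed over every sequence, duplicates included. Report μ = 3N/T per nucleotide per cycle with an exact Poisson interval, expecting roughly twofold uncertainty.

List the repeats and show the unmerged estimate alongside. Even the merged value probably runs high, because some lone stops are inherited or introduced during reverse transcription.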